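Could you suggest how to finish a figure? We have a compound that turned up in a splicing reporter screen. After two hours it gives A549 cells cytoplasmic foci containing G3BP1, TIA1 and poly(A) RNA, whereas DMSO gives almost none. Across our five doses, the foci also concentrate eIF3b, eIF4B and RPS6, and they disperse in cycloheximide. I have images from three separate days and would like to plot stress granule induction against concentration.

Go ahead with that plot and that label. I would hesitate if a possible splicing inhibitor had produced foci known only by G3BP1, TIA1 and poly(A) staining. Madrasin makes such puncta, yet they lack eIF3b, eIF4B and RPS6 and survive cycloheximide. Yours contain all three and dissolve when mRNA is trapped in polysomes, so both their composition and their behavior identify them as stress granules.

1. Define a positive cell by a minimum number and size of foci, and keep that definition for every dose.
2. Score the fields without knowing their treatment, and calculate the percentage of positive cells for each dose on each day.
3. Plot the three daily values and their mean against log concentration, showing DMSO separately. Estimate a half-maximal concentration only if the response reaches a plateau.
4. If you add granule area, nest those measurements within days, because foci from one culture are not independent replicates.

Your legend can state that the compound induces stress granules in A549 cells within two hours.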